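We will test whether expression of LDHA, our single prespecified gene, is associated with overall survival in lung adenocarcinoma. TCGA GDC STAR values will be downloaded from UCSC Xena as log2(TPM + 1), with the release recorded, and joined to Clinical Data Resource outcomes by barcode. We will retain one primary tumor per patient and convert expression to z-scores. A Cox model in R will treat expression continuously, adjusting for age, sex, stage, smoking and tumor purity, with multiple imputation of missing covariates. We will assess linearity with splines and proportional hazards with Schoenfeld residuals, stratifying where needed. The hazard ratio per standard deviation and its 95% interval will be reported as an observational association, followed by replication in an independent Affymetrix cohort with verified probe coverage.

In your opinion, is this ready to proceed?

The first thing to consider is what the LDHA value represents by the time it enters your model. Bulk tumor RNA includes stromal and immune transcripts, so expression could partly reflect cell composition. Your purity adjustment addresses much of that, and you are not claiming an effect specific to cancer cells. LDHA also has processed pseudogenes, so some reads may be discarded as ambiguous during counting. For such an abundant transcript in a uniform pipeline, that loss is unlikely to reorder patients substantially.

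The transformations preserve the signal. The Xena values are already logged, the added one is negligible at typical LDHA abundance, and z-scoring only changes the units. Joining by barcode could duplicate patients or admit normal tissue, but retaining one primary tumor per patient prevents both. Patients with incomplete smoking or purity records would ordinarily drop out of a Cox fit, whereas imputation keeps them in.

Within the model, stage might lie partly on the path between glycolytic activity and death, so adjustment could shrink the hazard ratio. That is compatible with your question, which concerns association beyond those covariates. Overall survival includes deaths from other causes, but it is your stated endpoint and avoids uncertain attribution. A curved or time-varying relationship could make a single hazard ratio misleading, and the splines and Schoenfeld residuals are suitable checks for each.

Finally, the signal could weaken on moving to Affymetrix, because arrays can compress high expression and a standard deviation need not represent the same fold change in both cohorts. This limits exact comparison of effect sizes, but with probe coverage verified, the second cohort still provides a fair test of direction and approximate magnitude.

I am fairly confident that none of these risks warrants a change, so go ahead as planned. Residual confounding remains possible, and reporting the result as an observational association already reflects that limit.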